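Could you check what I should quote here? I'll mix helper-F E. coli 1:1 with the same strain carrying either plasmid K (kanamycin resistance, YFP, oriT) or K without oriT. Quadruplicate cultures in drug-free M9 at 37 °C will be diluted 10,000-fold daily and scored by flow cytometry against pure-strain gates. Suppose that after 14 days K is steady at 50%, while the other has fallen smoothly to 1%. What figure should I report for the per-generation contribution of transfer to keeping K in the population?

Let's set the clock first. A 10,000-fold dilution allows 13.3 doublings, so 14 days gives about 186 generations. The control's odds of carriage fall from 1 to 1/99, a change of −4.6 in natural log odds, or −0.025 per generation. K's odds do not change, so something supplies about +0.025 per generation.

Can we assign that to transfer? We are assuming that the two plasmids impose the same burden. For burden alone to explain the result, removing oriT would have to create the entire 2.5% disadvantage. Yet oriT is a short noncoding element, and both plasmids retain the same replicon, resistance gene and YFP, while all cells carry the helper and pay for its machinery. A small difference is possible, but one that large is unlikely. If anything, nicking and mobilisation should make K slightly costlier, which would make our estimate conservative.

We should also ask whether the control's disadvantage carries over to a population held at 50%. Growth competition and transfer both scale with the product of the carrier and noncarrier fractions, so log odds is the appropriate common scale. Segregational loss scales differently. If it caused the whole decline, we would get ln(50)/186, or 2.1% of carriers lost per generation, compared with about 1.2% replacement needed at 50% under growth cost alone. For an ordinarily stable multicopy plasmid expressing YFP, cost is the likelier main cause, and a roughly straight log-odds plot would support that.

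We can report that transfer contributes about 0.025 per generation in log odds of carriage, offsetting a disadvantage of roughly 2.5% per generation. We should state the scale, because at 50% carriage this corresponds to about 1.2 new carriers per 100 existing carriers, or 0.6 percentage points of the whole population, per generation.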